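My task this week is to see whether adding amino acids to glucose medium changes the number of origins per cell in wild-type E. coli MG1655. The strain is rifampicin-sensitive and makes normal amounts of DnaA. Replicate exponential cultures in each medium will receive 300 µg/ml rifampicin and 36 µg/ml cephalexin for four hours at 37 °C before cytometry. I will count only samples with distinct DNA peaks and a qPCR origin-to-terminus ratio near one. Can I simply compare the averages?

I would hesitate if one set were getting chloramphenicol, which can leave this strain with around a quarter more chromosomes per cell than rifampicin does, even with well-resolved peaks. That gap is not consistent across labs, so I would check it on split cultures before mixing treatments.

Here, though, both sets get the same drug at the same dose, and every accepted sample will have finished replicating. There is no change of antibiotic to masquerade as a nutritional effect. I will compare the means directly and report them as counts after rifampicin and cephalexin.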